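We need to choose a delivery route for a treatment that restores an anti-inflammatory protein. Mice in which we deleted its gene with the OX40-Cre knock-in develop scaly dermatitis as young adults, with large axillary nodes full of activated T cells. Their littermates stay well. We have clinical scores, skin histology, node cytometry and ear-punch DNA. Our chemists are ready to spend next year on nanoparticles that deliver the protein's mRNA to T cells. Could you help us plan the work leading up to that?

Mice carrying OX40-Cre undergo extensive recombination in the epidermis and hair follicles even when healthy. Your mutants are therefore presumptive knockouts in both keratinocytes and T cells. Diseased skin can itself enlarge nodes and activate normal T cells, so your littermate data cannot tell the chemists which cell to target.

First, breed more animals with one maternally inherited Cre copy, as the male germline often recombines. Add a Rosa26 reporter and inspect sections of unaffected skin. Do not substitute an OX40 antibody, which can miss recombined tissue.

Second, assay your allele in sorted keratinocytes and T cells. Published support is thin, amounting to reporter images and one floxed gene in one line, and your allele may behave differently. A strong deleted band in your ear punches could simply come from epidermis. Check sorted B cells and Cre-negative littermates for inherited deletion before culling anything.

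Third, and most important, separate the two compartments. Irradiate Cre-negative hosts bearing a congenic marker, and give them marrow from either your mutants or Cre-positive donors with the wild-type gene. In parallel, give wild-type marrow to mutant and control hosts. Confirm chimerism at eight to twelve weeks, then score the skin for long enough to cover the usual onset.

Fourth, switch to Rag-deficient recipients if residual host T cells might suppress disease. If marrow transmits it, repeat with purified T cells to exclude other blood lineages. Give plenty, because small numbers become activated as they expand in an empty host.

Finally, examine the spleen and mesenteric nodes. Enlargement confined to skin-draining nodes suggests an epidermal origin. Dermatitis that persists after crossing to a Rag-deficient background does not require T cells.

Commit to the nanoparticles if disease follows the donor T cells. If it follows the host, investigate delivery to keratinocytes. If both contribute, correcting T cells alone may be insufficient.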